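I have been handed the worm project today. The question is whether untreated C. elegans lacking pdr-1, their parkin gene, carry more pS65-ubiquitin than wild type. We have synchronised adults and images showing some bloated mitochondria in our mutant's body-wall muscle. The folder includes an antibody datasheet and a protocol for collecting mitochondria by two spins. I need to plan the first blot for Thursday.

I should lyse whole worms in detergent first and hold the two-spin protocol in reserve. Those bloated mitochondria may carry most of the signal, and I have no reason to assume they pellet normally. Crude enrichment can hide most of the accumulation in parkin-null flies. Whether worms behave likewise is something I must test.

I will wash adults of equal age, bead-beat them in chilled RIPA with protease and phosphatase inhibitors, and check that the cuticles have broken. After 10 minutes on ice, I can clear at 21,000 × g, load 30 µg and normalise to total protein. A USP2-digested aliquot will help me tell conjugates from stray bands.

Would ATP synthase recovery validate the old protocol? It would not, because it could reflect only the healthy organelles. I would need every supernatant and pellet from both strains, debris included, beside their totals. I will switch to fractions only if the strain difference carries through. If Thursday's lanes are blank, I will record the mark as undetected, which leaves open that some is present.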